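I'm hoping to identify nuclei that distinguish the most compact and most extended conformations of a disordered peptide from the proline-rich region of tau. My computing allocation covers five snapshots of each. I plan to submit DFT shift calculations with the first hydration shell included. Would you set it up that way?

With five snapshots each, that shell will cost you most of the separation, despite improving amide proton shifts. Try SPARTA+ first, since it is cheaper and discriminates better. Examine every nucleus, whatever its type, for a gap between means above 3.29 pooled standard deviations.

If you still need DFT, plan on COSMO alone at dielectric 78.4. Experience differs across labs, so first run several preselected residues on identical snapshots with and without waters within 4 Å. Keep waters where useful separation holds, and drop them if it consistently falls.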